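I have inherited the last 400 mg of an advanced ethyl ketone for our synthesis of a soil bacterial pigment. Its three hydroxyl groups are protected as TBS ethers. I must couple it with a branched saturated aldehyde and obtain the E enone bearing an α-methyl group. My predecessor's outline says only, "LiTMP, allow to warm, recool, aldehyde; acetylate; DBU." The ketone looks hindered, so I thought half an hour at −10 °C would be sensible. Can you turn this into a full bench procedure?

The most important missing detail is how far to warm. Stop at −50 °C, measured in the solution.

Your −10 °C hold would be reasonable if DBU delivered the more stable alkene regardless of how the adducts were made. For ketones like yours, though, letting the enolate exceed −30 °C can mean about one part Z to three parts E two reactions later. Keeping it colder gives very high E selectivity. A changed mixture of aldol diastereomers is a plausible cause, though it has not been established.

1. Fit a dry flask with a thermocouple and dissolve the ketone in THF to about 0.05 M under inert gas. At −78 °C, add 2 equivalents of LiTMP dropwise and wait 30 minutes.
2. Bring the solution to −50 °C for 20 minutes. This is normally sufficient for complete reaction with the aldehyde.
3. Go back to −78 °C and introduce 1.5 equivalents of aldehyde. Quench with aqueous bicarbonate 2 hours later, run a column, and collect all the adducts together.
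4. Acetylate for 30 minutes in THF at 0 °C, using 4 equivalents of acetic anhydride and 5 of DMAP. Work up with pH 7 buffer and purify.
5. Leave the acetates with 35 equivalents of DBU in THF overnight at room temperature, then work up with pH 7 buffer.
6. Before purifying, compare the β-vinyl proton integrals by NMR. Look for E near δ 6.6, usually downfield of Z, and verify it by an NOE from the α-methyl to the γ-protons.

A reasonable expectation is 60–65% across the three reactions. Keep your TBS groups, since remote acetates or carbonates can cause degradation during the coupling.

The temperature dependence is not mapped in detail, so rehearse the entire sequence on about 15 mg. If that enolate accidentally passes −30 °C, repeat it colder, because recooling and additional DBU cannot be counted on to restore selectivity.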